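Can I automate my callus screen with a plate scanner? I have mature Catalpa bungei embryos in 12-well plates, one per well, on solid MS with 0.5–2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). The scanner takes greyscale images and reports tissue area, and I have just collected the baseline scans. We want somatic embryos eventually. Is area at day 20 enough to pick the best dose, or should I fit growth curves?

Best answer: Change the medium first. With these embryos, 2,4-D and so little BA tend to give brown callus that dies on subculture, so your scanner could be ranking dead ends.

Fill fresh wells with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), and incubate in darkness at 25°C. Roughly half the explants should give green callus. Scan in colour and count green, yellow and brown separately, because area includes dying tissue.

Keep the green, compact pieces, even though they won't look embryogenic yet. Put them under 16-hour days on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Move whatever turns yellow-green to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. A minority should become embryogenic in about three weeks. Don't expect that if you stay on DKW.

The evidence covers only one genotype, so use spare plates to compare 1.0, 1.5 and 2.0 mg/L BA at induction, and follow each through to embryos.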